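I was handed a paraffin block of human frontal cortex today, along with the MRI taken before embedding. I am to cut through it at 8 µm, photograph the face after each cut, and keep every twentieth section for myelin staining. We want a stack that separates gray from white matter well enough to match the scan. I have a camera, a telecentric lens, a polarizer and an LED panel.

My default would be to shoot straight on, but that records tissue lying under the wax. The textbook fix, reflection exactly at Brewster's angle, gives me the surface with little anatomy and plenty of knife lines.

So I will treat that geometry as my starting point, with panel and camera on opposite sides, about 57° from normal, and the polarizer passing s-polarized light. Once both tissues are exposed, I will lift only the panel a few degrees and tip it toward the block. The polarizer stays put.

I need several heights on one face, since nobody has established a standard offset and the evidence is only qualitative. If stripes drown the cortex, I am too close. If submerged folds appear, I have overshot. I will take the clearest frame with negligible buried tissue and leave its stripes for filtering.

Gray and white can swap brightness during this adjustment, so I will label them by anatomy after clamping the panel, then check against the first myelin stains.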